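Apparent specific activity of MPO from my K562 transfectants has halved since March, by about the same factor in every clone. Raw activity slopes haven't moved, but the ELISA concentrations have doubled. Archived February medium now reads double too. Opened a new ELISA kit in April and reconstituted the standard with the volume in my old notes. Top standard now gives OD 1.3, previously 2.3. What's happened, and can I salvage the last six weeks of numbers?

Your April standard is almost certainly at about half its assumed concentration, probably because the new lot needs a different reconstitution volume. A weak standard makes every sample read high, which fits the lower top OD and the doubled February result. Your clones and enzyme are fine, and the numbers should be recoverable.

Compare the new vial label and lot certificate with your notes, checking the mass, reconstitution volume and dilution to the top standard.

- If they differ, calculate the concentration you actually made. Where the whole series came from that stock, multiply reported concentrations by actual over assumed stock concentration. For a half-strength stock, concentrations halve and specific activities double.
- If they match, suspect incomplete dissolution or loss in storage. Reconstitute a fresh vial as directed, let it stand for 15 minutes with gentle mixing, and run it beside the April stock.
- If a fresh, correctly prepared standard still makes February medium read double, the lots are calibrated differently. Contact the supplier and bridge them using archived samples or independent purified MPO.

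One plate will confirm the correction. Run both standard curves in duplicate, with several February samples and samples from early and late in the six weeks, each at two dilutions. You want parallel curves, February back at its original values and a constant correction factor.

Then refit each affected plate from its raw ODs using the corrected standard concentrations. Don't use the ratio of 2.3 to 1.3, because OD depends on development time and isn't proportional across the curve. Rerun any samples that read above the weak top standard. If the factor drifts with date, the stock was probably decaying, so reassay retained medium. Where none remains, comparisons between clones on the same plate still hold.

Keep the original values alongside the corrected ones, with the reason recorded. It is also worth freezing single-use aliquots of pooled medium to run on every plate, so that the next calibration shift shows up the same day.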